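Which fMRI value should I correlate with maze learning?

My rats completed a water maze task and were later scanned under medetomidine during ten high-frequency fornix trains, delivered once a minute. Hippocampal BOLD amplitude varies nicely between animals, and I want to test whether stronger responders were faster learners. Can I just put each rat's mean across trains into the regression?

Best answer: About half of such sessions show a prolonged first hippocampal response, probably from afterdischarges, and their late responses are larger too. Your spread may partly reflect this state, which can switch between scans. Omitting train one won't remove it.

Blind to maze scores, label sessions by whether that first response recovers promptly, splitting only if recovery times form two clusters. Average trains five to ten as percent change from each preceding 12 seconds, then examine the correlation within each state. Report counts and the pooled result too. The marker is indirect, so verify it electrophysiologically where possible.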